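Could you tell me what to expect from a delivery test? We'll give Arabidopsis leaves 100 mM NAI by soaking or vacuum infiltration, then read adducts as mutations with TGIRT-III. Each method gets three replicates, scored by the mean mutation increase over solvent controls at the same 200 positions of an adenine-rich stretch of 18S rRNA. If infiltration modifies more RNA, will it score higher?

Your score pools several kinds of site that may respond unequally. Such an average depends on the mixture, so a sample rich in faint responders can rank low for that reason alone. With NAI and TGIRT-III, adenine can give the smallest mutation increase, and your stretch could look underexposed beside one with fewer adenines.

You, however, are comparing the same 200 positions with themselves. Any adenine deficit lowers both scores, and there is no difference in composition to reverse their order.

So yes, expect the method that modifies more RNA to score higher. Subtract each solvent control, average as planned, and judge the difference against the spread of your replicates.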